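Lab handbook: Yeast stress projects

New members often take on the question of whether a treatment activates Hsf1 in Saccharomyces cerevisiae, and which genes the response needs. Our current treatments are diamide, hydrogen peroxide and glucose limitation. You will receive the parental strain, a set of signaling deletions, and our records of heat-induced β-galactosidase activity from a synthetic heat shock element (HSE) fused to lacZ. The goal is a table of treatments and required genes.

1. Make two types of reporter in every background. Alongside HSE-lacZ, prepare separate strains with GFP fused to chromosomal HSP26 and BTN2. You need both types because the synthetic element can be good for peroxide and poor for glucose starvation, while the fusions can be the other way around.

2. Work between OD600 0.2 and 0.8. Crowded cultures respond weakly to heat, and stationary phase raises basal Hsp26.

3. Move cells from 30°C to 42°C for 20 minutes. Express enzyme activity per milligram of protein and GFP immunoblot signal relative to actin. Success qualifies a reporter for heat only, although any of the three should do if heat is your sole interest.

4. Pilot all reporters with all treatments in the parental strain. Never skip this step, because support for the pattern above is limited and experience elsewhere is mixed. Vary exposure and concentration, bracketing 3 mM for 30 minutes for peroxide. Sample 0.05% and 2% glucose over several hours, as induction is usually slight. Change the medium on mocks too, because that alone affects responsiveness.

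5. Calculate fold induction = treated signal ÷ matched mock signal. Record which reporters respond repeatably to each treatment, since only those can reveal a loss in a mutant.

6. Accept a single responding reporter as a candidate hit. Do not require the other type to agree, as that rule could reject both peroxide and starvation. When nothing responds, enter "not detected," because the whole panel may share a blind spot.

7. Repeat with the responding promoter's HSEs mutated. Induction through Hsf1 should fall. This guards against input from Msn2, Yap1 and other factors, especially at native genes.

8. Test each deletion with the reporter chosen for that treatment, and show with another stress that it remains inducible. Choose that control carefully. With HSE-lacZ, yap1Δ cells can lose the peroxide response but keep the heat response, and sir2Δ cells can do the converse.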